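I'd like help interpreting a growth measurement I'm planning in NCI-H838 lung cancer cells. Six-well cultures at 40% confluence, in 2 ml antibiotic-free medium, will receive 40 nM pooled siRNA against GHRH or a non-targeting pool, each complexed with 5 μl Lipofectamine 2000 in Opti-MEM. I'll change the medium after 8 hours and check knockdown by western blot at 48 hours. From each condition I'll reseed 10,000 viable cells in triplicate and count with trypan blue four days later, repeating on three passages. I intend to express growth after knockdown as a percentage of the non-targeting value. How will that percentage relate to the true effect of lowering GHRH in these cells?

Cationic lipid and short double-stranded RNA can slow growth by themselves, so the first question is whether that could pass for an effect of losing GHRH. Your non-targeting cells receive the same lipid, RNA concentration and exposure, so the shared burden largely divides out. Five microlitres in 2 ml is an ordinary dose, you remove it after eight hours, and reseeding equal numbers of viable cells discards the early losses. To distort the ratio, toxicity would have to differ between the pools and persist for days. Sequence-specific off-target effects can do that, but pooling dilutes each duplex, and nothing here suggests a large one. An independent siRNA would be the check if you later need firm attribution.

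The other consideration is duration. You measure growth from day two to day six after transfection, and silencing usually holds for much of that period before division dilutes it. Some recovery near the end would soften the effect, but is unlikely to erase it if the 48-hour blot shows strong depletion. Reseeding also removes the GHRH that had accumulated in the old medium.

Your percentage should therefore be a fair estimate of the effect of the GHRH reduction you achieve, with transfection stress already accounted for. A value of 60%, for example, would mean about 40% fewer viable cells after four days of growth. Report it alongside the degree of knockdown, bearing in mind that complete, sustained loss of GHRH might do somewhat more.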